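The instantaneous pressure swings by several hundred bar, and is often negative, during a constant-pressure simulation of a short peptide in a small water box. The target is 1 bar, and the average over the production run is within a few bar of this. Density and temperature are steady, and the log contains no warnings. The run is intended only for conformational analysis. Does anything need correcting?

No, nothing needs correcting. Swings of several hundred bar, including negative values, are normal for a small water box. An average within a few bar of the target, with steady density and temperature, is what a healthy run looks like.

Instantaneous pressure is calculated from kinetic and virial terms that are large and nearly cancel, so small molecular movements change it considerably. Water is also very stiff: a volume change of just 1% corresponds to roughly 200 bar. The fluctuations shrink only with the square root of system size, so you would need about a hundred times as many atoms to make them ten times smaller. A negative value simply means that the box is momentarily under tension.

The remaining few bar in your average are probably statistical noise, and would have no meaningful effect even if real. Shifting a peptide's conformational equilibrium appreciably usually takes hundreds to thousands of bar. Keep the barostat settings as they are, since tightening the coupling to flatten the trace can introduce artefacts. For your methods section, report the target pressure, barostat, coupling settings and mean density.

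You can go ahead with the conformational analysis on this trajectory. Your checking time is better spent on sampling: compare backbone dihedral distributions and cluster populations between the two halves of the run, or ideally between independent repeats, and look for repeated transitions among the main states.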